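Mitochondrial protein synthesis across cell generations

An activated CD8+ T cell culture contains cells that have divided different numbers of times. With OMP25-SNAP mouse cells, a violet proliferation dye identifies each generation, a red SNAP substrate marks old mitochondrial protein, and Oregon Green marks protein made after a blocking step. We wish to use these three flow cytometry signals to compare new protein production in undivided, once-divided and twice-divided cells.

The decisive choice is when to read the green signal. Standard labeling ends with a warm rest to release free dye, but mitophagy continues throughout it. Signal falls within 30–60 minutes, fastest in cells with little old label, so a uniform delay can distort comparisons between generations.

1. Label new protein with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, including tag-negative and freshly blocked controls.
2. Wash two or three times at 4°C, omit the rest, and acquire at once from ice. If signal clearly exceeds both controls, this is your best synthesis estimate.
3. Immediately return other aliquots to 37°C with 20 nM bafilomycin A or vehicle. Sample at 30, 60 and 120 minutes.
4. Gate by generation and old-label intensity. Subtract the time-matched tag-negative median from each subset's median to obtain S(t). Report S(0) for synthesis and S(t)/S(0) for retention.

Better retention with bafilomycin supports lysosomal clearance. This behavior is known from one reporter in recently activated mouse CD8+ T cells. In other systems, run the time course first and keep the ordinary washout if specific signal is stable.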